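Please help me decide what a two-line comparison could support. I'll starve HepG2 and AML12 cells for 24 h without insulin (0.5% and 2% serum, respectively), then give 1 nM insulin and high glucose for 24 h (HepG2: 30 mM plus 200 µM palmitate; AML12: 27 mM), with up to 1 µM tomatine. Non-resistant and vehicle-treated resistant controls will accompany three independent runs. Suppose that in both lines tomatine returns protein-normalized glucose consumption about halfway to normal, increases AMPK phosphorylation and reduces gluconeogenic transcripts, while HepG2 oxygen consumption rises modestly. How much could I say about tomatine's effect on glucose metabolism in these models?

Tomatine deserves a look beyond its intended role, because it binds membrane cholesterol and can make cells leaky, and low serum offers less protection. Injury could activate AMPK, lower transcripts and inflate consumption per milligram of protein. To explain your results, though, it would have to be appreciable in both lines at 1 µM or below, whereas overt lysis generally becomes more of a concern at micromolar concentrations and above. Dying cultures would also tend to respire less. Subtle energy stress remains possible, but substantial killing is the less likely reading. Unnormalized protein yields and LDH release at the top dose, in the actual treatment media, would check that margin.

The media also do more than induce resistance. Palmitate stresses HepG2 cells, and its albumin carrier can alter the free drug concentration. Those effects could shift the size of the response, but the resistant vehicle control shares that background, and a palmitate-specific artefact would not explain AML12. Keep albumin and solvent matched, and avoid comparing potency between the lines, since their serum and lipid exposures differ.

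Taken together, your supposed results would support saying that tomatine partially restores glucose consumption, by about half of the deficit, in two liver-cell models of insulin resistance, accompanied by increased AMPK phosphorylation and reduced gluconeogenic gene expression. Agreement between a human hepatoma line and a non-transformed mouse line makes a peculiarity of one model unlikely. The modest respiratory increase applies to HepG2 alone and does not identify the fuel being oxidized. You could describe the pattern as consistent with AMPK involvement, but showing dependence would need AMPK knockdown or inhibition. Likewise, reduced glucose production would need an output assay, and restored insulin sensitivity an acute insulin challenge.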